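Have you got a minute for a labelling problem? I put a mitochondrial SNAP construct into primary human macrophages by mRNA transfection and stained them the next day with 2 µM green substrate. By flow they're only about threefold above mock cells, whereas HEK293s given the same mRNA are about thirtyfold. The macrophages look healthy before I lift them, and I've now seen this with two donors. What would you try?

I'd try a far-red substrate first, with a GFP mRNA transfection in a parallel well. Macrophages are very autofluorescent in green, so respectable labelling can give a poor ratio. I'd consider the causes in this order.

1. Background may be hiding the signal. Compare unstained and stained mock cells, and subtract background from each cell type's median. If unstained cells are bright, use SNAP-Cell 647-SiR at 1 to 3 µM for 30 minutes. If staining adds the background, lower the dye and extend washout to an hour.

2. Expression may be low. Macrophages sense foreign RNA and can suppress translation while looking healthy. If GFP is weak too, use N1-methylpseudouridine, Cap 1 mRNA depleted of double-stranded RNA, titrate the dose, and check at 6, 12 and 24 hours. A small bright subset suggests poor delivery, so try MessengerMAX or electroporation.

3. The substrate may be pumped out. Label with and without 50 µM verapamil, starting 15 minutes beforehand. If transfected cells gain more than mock cells, keep it in during labelling.

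If those don't settle it, an anti-SNAP blot will separate missing protein from poor labelling. Image a well before lifting, too. Clear mitochondrial staining there would point to the harvest or flow readout, and imaging may prove your better assay.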